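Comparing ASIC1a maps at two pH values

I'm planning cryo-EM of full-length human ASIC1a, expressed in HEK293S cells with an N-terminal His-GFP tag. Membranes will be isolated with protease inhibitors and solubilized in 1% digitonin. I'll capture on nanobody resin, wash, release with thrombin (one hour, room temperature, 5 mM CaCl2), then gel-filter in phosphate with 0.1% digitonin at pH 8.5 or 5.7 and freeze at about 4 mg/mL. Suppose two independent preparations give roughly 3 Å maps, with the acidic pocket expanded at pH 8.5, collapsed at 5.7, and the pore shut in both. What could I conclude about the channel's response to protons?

The channel begins in cell membranes and passes through digitonin extraction, affinity capture and thrombin release. Insoluble or uncleaved protein is left behind, and some native lipid is lost. Detergent could alter the pore helices or the re-entrant N-terminal loop, which matters for fine details of the gate. However, digitonin is mild, and both samples share this history, so it is unlikely to create a pH-dependent change in the extracellular domain. Stray thrombin cleavage would likewise be shared, and extensive damage is hard to reconcile with well-ordered trimers at 3 Å.

Gel filtration then sets the pH and removes the added calcium, leaving little to precipitate with phosphate. Calcium stabilises the resting channel, so its removal shifts activation and desensitization towards higher pH, but 8.5 should still be on the resting side, as the expanded pocket indicates. Phosphate buffers weakly at both chosen values. Even so, drift would have to approach a pH unit or more to put either sample in the transition range, and the reproducibly distinct maps argue against that.

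By freezing, the acidic sample has spent minutes to hours at pH 5.7, whereas desensitization takes seconds at most. Open channels will therefore have almost entirely become desensitized. Particle classification may discard flexible or rare forms, so each map represents the dominant well-ordered population.

The supported conclusion is that protonation collapses the acidic pocket, with the pH 8.5 map representing a resting closed channel and the pH 5.7 map most likely a desensitized one. A shut pore in both is expected, and the β11–β12 linker, which flips on desensitization, offers a direct check of the assignment. These endpoints do not reveal the open structure, identify the essential proton sensors, or show that pocket collapse is required for opening.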